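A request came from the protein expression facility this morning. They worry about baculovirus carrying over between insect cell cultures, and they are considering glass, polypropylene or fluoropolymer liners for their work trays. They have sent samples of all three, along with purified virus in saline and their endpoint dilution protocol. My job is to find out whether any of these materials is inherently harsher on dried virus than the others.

Normally I would pipette the same drop onto everything, but that would give the liners different inocula per wetted area. Glass will spread the virus thinly, while the fluoropolymer will gather it into a dense spot, and dense spots stay infectious longer. Glass could win on geometry alone. Noting the footprints, or starting the clock once the drops dry, would leave that imbalance intact.

So the footprints have to set my dilutions. I doubt saline will stay spread across a marked circle on the plastics, so I will photograph 2 µL drops and load each with target density × measured area. If glass wets four times the fluoropolymer's area, its suspension must be four times as concentrated. I need to start several logs above detection and report the differing doses and drying times.

Each liner also gets a tenfold lower density, letting me see whether log survival against log density forms one curve or several. I am extrapolating to plastics and to this virus, so I will check on polypropylene that two separate drops last about as long as one.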